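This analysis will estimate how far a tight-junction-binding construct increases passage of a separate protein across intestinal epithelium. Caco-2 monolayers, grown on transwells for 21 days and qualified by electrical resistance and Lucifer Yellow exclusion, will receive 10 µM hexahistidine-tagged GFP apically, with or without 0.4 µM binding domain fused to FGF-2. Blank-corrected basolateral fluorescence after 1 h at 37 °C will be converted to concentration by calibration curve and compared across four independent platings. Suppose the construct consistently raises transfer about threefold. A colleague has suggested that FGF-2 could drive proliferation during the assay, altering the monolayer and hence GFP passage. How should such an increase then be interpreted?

What differs between my two sets of wells is the whole construct, including its FGF-2. Could proliferation explain the increase? A Caco-2 cell cycle takes roughly a day or more, and these monolayers are differentiated and largely contact-inhibited. One hour cannot produce enough new division to triple passage. Rapid FGF signalling is possible, but its receptors are mainly basolateral, making it a less likely cause than the junction-binding domain.

I also wonder whether measurement errors really cancel. Both arms contain the same GFP at the same concentration and use the same calibration, so brightness cancels. The construct is not fluorescent, and small GFP digestion fragments would not fluoresce either. Blank error does not cancel in a ratio, but it would matter only if control readings were near background, and it would mainly affect the size of the increase.

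I would interpret this as a real, roughly threefold enhancement of GFP passage by the construct over one hour, most plausibly through loosened tight junctions, with proliferation playing no meaningful part. An FGF-2-only arm would be needed only to assign the effect formally to the binding domain.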